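When does a difference count as an event? In crystal screens for small molecules that bind an enzyme, any local departure from the average map is a candidate hit. An enzyme lacking its cofactor can have loops that settle differently in each crystal, generating hits where nothing has bound.

In daily images of young mouse cortex, a synaptic marker that shifts position is scored as one connection lost and another formed, exaggerating turnover. The physical causes differ, but both analyses record routine variation as something new.

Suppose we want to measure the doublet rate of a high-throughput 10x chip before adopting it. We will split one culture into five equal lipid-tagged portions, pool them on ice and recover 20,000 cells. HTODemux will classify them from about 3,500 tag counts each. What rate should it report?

Background tags correspond to the shifting loops and spots, and a doublet is the event they can imitate. Expect the reported rate to risk running high, making a sound chip look poor. Sparse evidence indicates that HTODemux and GMM-Demux increasingly mistake singlets for doublets beyond an optimal depth, although contamination is only the suspected reason. Whereas the crystallographer changes the sample, we should change the software first.

1. Calculate the expectation. At 0.4% per 1,000 cells, 8% are doublets, and four-fifths of these carry different tags, giving 6.4%.
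2. Use demux_tags or deMULTIplex2 above roughly 100 counts per cell.
3. Compare it with HTODemux at full depth and on triplicate subsamples from 0.1% to 50%. A rise past 6.4% with depth indicates overcalling, since sequencing cannot change what entered a droplet.
4. Before reporting a rate, check the replacement for missing doublets and surplus unassigned cells.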